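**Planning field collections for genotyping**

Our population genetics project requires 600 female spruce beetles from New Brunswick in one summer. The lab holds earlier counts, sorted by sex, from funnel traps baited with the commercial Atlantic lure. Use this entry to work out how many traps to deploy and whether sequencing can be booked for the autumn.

Scaling up from old counts is usual, but it budgets around a lure mismatched to eastern beetles.

1. Prepare MCOL, seudenol and spruce terpenes without frontalin. This reflects local pheromone production and can raise female catches severalfold.
2. Pilot it in randomized blocks against the Atlantic lure and itself plus frontalin, holding terpenes constant. Evidence covers few sites, and this also checks the omission.
3. Divide 600 by the winner's confirmed females per trap per season, because males dominate catches. Book sequencing only if you can service that many traps.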